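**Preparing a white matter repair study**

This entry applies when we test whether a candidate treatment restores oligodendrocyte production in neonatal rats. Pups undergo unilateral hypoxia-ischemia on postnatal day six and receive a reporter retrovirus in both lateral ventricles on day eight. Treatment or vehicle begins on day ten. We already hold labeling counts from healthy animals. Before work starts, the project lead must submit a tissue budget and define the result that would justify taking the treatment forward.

1. **Budget for fewer labeled cells on the injured side.** The virus infects accessible dividing cells, mostly progenitors, and their acute loss probably outweighs the expansion of rare stem cells. Healthy counts will therefore overestimate yield.

2. **Harvest a pilot 48 hours after injection.** Most labeled cells are still in the subventricular zone then. Calculate R = injured count / contralateral count, and allow roughly 1/R times as much injured tissue. Use your own value, because the supporting evidence is narrow. Repeat the pilot if age, severity, timing or vector changes, since the deficit may not persist.

3. **Determine R again at the endpoint in each group.** A low initial value points to fewer founders or very early death. A subsequent fall points to poorer survival or expansion. Count dividing subventricular cells at injection and stain for apoptosis afterward to help distinguish them.

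4. **Include hypoxia-only shams.** The opposite hemisphere also experiences hypoxia and may respond to the lesion, so its use as a baseline needs checking.

5. **Wait about three weeks before classifying cells.** Use GST-pi for oligodendrocytes and GFAP for astrocytes. Tally weakly stained and double-negative cells separately, because they may be immature.

6. **Base the decision on numbers as well as fractions.** This step matters most. For each fate, the injured-to-contralateral count ratio is R × (injured fraction / contralateral fraction), with R taken from the same region and time and adjusted for sampling. If R were 0.5, a completely normal oligodendrocyte percentage would still represent only half as many labeled oligodendrocytes. Advance a treatment only if it improves their number over vehicle.

7. **Consider selective death before proposing a mechanism.** Injury can alter which founders get labeled, and treatment can alter which progeny survive. Either can shift the percentages without redirecting the fate of a single cell.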